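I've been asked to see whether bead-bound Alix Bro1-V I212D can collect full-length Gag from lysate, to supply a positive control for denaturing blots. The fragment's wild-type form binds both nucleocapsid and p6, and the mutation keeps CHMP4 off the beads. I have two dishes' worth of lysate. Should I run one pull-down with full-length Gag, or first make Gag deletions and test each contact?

A mutant with two possible holds on its partner makes me pause, because either hold can keep the signal up after the other has gone. That really happens here: I212D retains full-length Gag through p6 while its nucleocapsid binding becomes undetectable. Anyone explaining its failure to inhibit particle release could wrongly blame CHMP4 alone.

But that error needs a claim about which interaction does what, and I'm making none. I only need Gag in a tube, and once boiled in sample buffer it is the same protein whichever end was held. No deletion result could change my decision.

I'll run the single full-length pull-down, with empty beads alongside, and blot the input and eluate. If the eluate gives a clear Gag band, I'll aliquot it.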